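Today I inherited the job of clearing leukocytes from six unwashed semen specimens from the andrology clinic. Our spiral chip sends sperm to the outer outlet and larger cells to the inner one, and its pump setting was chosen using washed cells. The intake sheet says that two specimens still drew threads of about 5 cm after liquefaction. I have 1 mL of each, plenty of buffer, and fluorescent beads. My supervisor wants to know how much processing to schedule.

Those long threads decide the schedule. Anything over 4 cm is highly viscous, and even after 50-fold dilution I should expect most leukocyte-sized particles to leave with the sperm on the first pass. Their stream shifts outward while sperm focus normally, so a healthy sperm count would fool me.

I'll book four passes per specimen. For the stringy pair, the first one or two will mainly condition the fluid, and purification should follow. Apparently gel-like material crowds the inner wall until it is broken up or discarded, although that explanation is unconfirmed.

I'll bring each specimen to 50 mL, add 10-µm beads as leukocyte stand-ins for these test runs, and leave the pump setting alone. Each time, I'll discard the inner output, count beads and sperm in the outer output, and feed it back. Halving four times leaves about 3 mL, which must exceed our dead volume.

Before stopping, I want acceptable purity and images of beads back at the inner wall. If they never return, I'll dilute further or prewash. I'll also need to confirm removal with real leukocytes.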